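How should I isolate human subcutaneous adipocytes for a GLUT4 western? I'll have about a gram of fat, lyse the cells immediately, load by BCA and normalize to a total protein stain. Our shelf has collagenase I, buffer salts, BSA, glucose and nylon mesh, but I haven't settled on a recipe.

**Best answer:** Start from your readout, which measures everything of one kind and assigns it to one source. That source gets overcredited whenever another contributes. Coral ecologists meet this when they count fertilised eggs as matings between colonies, although a colony may have fertilised its own.

For you, any BSA reaching the lysate would be counted as adipocyte protein, making GLUT4 look scarcer than it is.

So leave that bottle on the shelf, even for the digestion. Albumin persists through three washes and can produce a false band just above GLUT4. Shake minced fat with 0.05% collagenase I in buffered salts and 5 mM glucose, pH 7.4, for 45–60 minutes at 37°C. Yield seems to hold up, though evidence is sparse. Filter at 250 µm and wash three times in albumin-free DPBS with glucose.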